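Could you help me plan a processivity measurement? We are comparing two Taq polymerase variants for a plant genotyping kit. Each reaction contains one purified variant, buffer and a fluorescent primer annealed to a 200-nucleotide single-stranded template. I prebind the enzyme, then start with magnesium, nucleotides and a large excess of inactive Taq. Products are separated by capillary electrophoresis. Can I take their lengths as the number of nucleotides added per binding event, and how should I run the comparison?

Yes, the standard trap assay suits this job. Inactive polymerase becomes hard to interpret when a helicase is present, since it may bind and stabilize that helicase and so lengthen the runs you meant to measure. Your enzyme works by itself on a primed single strand. It has no such partner, and the inactive Taq can be treated as a trap that occupies vacated primers.

1. Prebind each variant with primer-template in excess over active enzyme. Keep temperature, salt and DNA concentration identical, since processivity depends on reaction conditions.

2. Start with magnesium, nucleotides and trap together. Begin with trap at about a hundredfold excess over active enzyme, making sure that it also comfortably exceeds the primer concentration.

3. Test the trap by mixing it with the active enzyme before either meets DNA. You should see almost no extension over your assay time. If you see more, increase the trap or shorten the incubation.

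4. Include a reaction without trap to show that the template can be copied to its end, and one without active enzyme to locate the unextended primer.

5. Quench samples in EDTA and formamide at several early times, such as 15, 30 and 60 seconds. Use a window in which the length distribution has stopped changing. Continued growth suggests rebinding.

6. Subtract the primer length from each product to obtain n, the nucleotides added. With peak areas Iₙ, calculate the mean as Σ(n·Iₙ)/ΣIₙ, leaving out unextended primer. Each product carries one label, so no length correction is needed.

7. Check the full-length peak. If it holds an appreciable share of the signal, the mean is a lower bound and you need a longer template.

8. Repeat with at least three independent reactions per variant, and report the distributions along with their means.

The variant that gives reproducibly longer trapped products is the more processive under those conditions.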